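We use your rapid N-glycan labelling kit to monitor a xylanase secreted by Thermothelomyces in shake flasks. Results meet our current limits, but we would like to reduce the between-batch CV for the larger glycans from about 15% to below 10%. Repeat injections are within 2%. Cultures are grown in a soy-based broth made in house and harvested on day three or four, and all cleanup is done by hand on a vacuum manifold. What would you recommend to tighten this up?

I would fix the harvest point first. Secreted mannosidases and other glycosidases can trim glycans in the broth, so day three and day four cultures may differ most in the larger species. Your 2% injection repeatability leaves little to gain from the instrument.

To see where the variation arises, prepare three aliquots of one frozen supernatant on each of three days. A CV near 5% puts most of the problem in the cultures, while 10% or more means sample preparation needs attention first. Also sort your existing results by harvest day and soy lot, which may give you the answer for free.

For the cultures, harvest within about two hours of a set time, and standardise the spore count, seed age, fill volume and shaking speed. Record the final pH, then chill, filter and freeze the supernatant promptly. If growth rates vary, harvest at a marker such as sugar depletion instead.

The broth is the next candidate. Reserve one soy lot and keep the starting pH and autoclave cycle constant. Run an uninoculated medium blank too, because soy glycoproteins carry high-mannose glycans that can overlap with yours. If the blank shows peaks, purify the xylanase before release. A defined medium also removes that background, but could change the glycans you are monitoring, as Aspergillus fumigatus can lack its larger N-glycans in minimal medium. Thermothelomyces may differ, so compare the xylanase's profile in both media before switching.

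In HILIC cleanup, larger glycans are the first to precipitate in high acetonitrile and the last to elute. Keep protein input constant, dilute with acetonitrile just before loading and do not centrifuge the diluted sample. Use a steady, gentle vacuum with fixed timings and elution volumes, and test one extra elution for retained large glycans. If flow remains uneven between wells, positive pressure is worth trying.

Include an aliquot of the frozen supernatant as a control in every run, and reassess over at least six batches. As you already meet your limits, I would try these changes before buying equipment.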